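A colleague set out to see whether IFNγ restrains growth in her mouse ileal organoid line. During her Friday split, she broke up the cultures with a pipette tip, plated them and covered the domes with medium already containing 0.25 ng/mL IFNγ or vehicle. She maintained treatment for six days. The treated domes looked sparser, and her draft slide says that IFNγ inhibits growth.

That conclusion is premature, because she dosed freshly injured tissue. This concentration reduces establishment immediately after disruption, yet spares fragments rested for 90 minutes. Her vehicle wells cannot control for that interaction. She should repeat with 24 hours in plain medium, count, and then treat for four days, since five or more can deplete stem cells. Day 6 area will then reflect growth. As the timing evidence is narrow, she should retain an immediate arm with its own vehicle. Loss in that arm alone would indicate injury-dependent toxicity.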